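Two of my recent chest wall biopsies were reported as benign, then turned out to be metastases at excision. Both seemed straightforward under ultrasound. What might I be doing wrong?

Most likely you sampled the tissue beside the tumour. Metastases can be surrounded by fibrosis, inflammation or reactive bone that looks like part of the mass on ultrasound. The shallow angle used to avoid the pleura can also keep the notch superficial, and a needle just outside the scan plane can appear to be on target. Confirm its position in two planes and save an image. A semi-automatic needle helps because you can see the open notch within the lesion before firing.

The next possibility is that you hit the lesion but sampled a necrotic or scarred part. Choose the enhancing or PET-avid area beforehand, look for flow on Doppler, and take three or four 16G or 18G cores from different parts through a coaxial needle. If you aspirate fluid or soft material, send it for cytology and a cell block as well as any culture.

Less often, tumour is in the core but hard to recognise, as with lobular breast cancer or sparse cells in dense stroma. Put any previous cancer on the request form, since that prompts the right stains.

The quickest way to distinguish these is to have a pathologist compare both sets of cores with the excisions, adding deeper levels and cytokeratin or other markers suited to the known tumour, while you review your needle images. Normal muscle or fat suggests a miss, reactive tissue or necrosis suggests the wrong part, and tumour on review points to sectioning or interpretation.

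Two cases don't establish poor technique, but I would start checking every benign report against the imaging. A specific diagnosis that fits, such as schwannoma, is reassuring, whereas "fibrous tissue, no malignancy" from a growing or bone-destroying mass is nondiagnostic. Repeat those under CT or contrast-enhanced ultrasound, or go to surgical biopsy, agreeing the route with the sarcoma team if a primary tumour is possible.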